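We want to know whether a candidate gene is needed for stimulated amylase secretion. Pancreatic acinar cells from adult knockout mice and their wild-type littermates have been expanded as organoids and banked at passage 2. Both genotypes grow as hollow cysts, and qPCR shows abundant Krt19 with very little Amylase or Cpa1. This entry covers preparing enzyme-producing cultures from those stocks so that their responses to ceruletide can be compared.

The secretion comparison depends on how well the cells mature first. Give dexamethasone and picropodophyllin (PPP) during days 0–4 only. Both start acinar redifferentiation but hinder its later phase, so leaving them in could give two poorly matured cultures and obscure a genotype effect.

1. Match the genotypes at an early passage, because recovery weakens with passaging.
2. Make EGF-free Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine and 1 mM nicotinamide. Take particular care to include nicotinamide, which recovery depends on.
3. Complete this base with 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib.
4. On days 0 and 2, feed base with 10 µM dexamethasone and 0.2 µM PPP. Do not save PPP for the end, when it lowers Amylase.
5. On day 4, replace all the medium with base lacking both drugs, and repeat on day 6. This is the decisive step, because the strong rise in enzyme expression follows withdrawal.
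6. For each genotype, keep control wells in base alone and in both drugs throughout. Collect RNA on days 0, 4 and 8 to verify the benefit in your own mice.
7. Measure Fkbp5, Tsc22d3 and Sgk1 on day 4 to confirm that both genotypes responded to the steroid.
8. Judge readiness on day 8 by Amylase and Cpa1, and look for compact, grape-like clusters. Krt19 and Mki67 also fall under continuous treatment, so they cannot qualify a batch.
9. Stimulate with ceruletide or vehicle. Express release as supernatant amylase divided by the sum of supernatant and lysate amylase, which helps separate poor secretion from small enzyme stores. Treat each mouse as one replicate.

Expect only partial recovery of acinar identity. Four days of exposure is a working schedule, and the best duration has not been established.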